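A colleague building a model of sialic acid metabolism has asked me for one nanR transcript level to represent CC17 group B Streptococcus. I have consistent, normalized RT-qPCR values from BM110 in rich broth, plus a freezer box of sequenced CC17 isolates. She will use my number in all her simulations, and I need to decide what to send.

My BM110 value would set her parameter too low. That strain is easy to transform because it has no SagCOH1II, the restriction-modification system present in roughly 91% of CC17. Without its methylation, nanR runs at deletion-mutant levels, however clonal the lineage is.

I will find intact copies in our assemblies, confirm protection against a methylation-sensitive enzyme, and measure several carriers beside BM110, since I cannot guess the gap. She will get the carrier mean and spread as typical, with BM110 labeled separately as a noncarrier.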